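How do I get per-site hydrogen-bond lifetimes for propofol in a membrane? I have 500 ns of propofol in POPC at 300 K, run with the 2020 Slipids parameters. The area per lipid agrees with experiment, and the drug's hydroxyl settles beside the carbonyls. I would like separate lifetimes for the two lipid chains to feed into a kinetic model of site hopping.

Check those sites before fitting lifetimes. The 2020 release improves glycerol order but levels POPC's two esters and roughly quadruples the sn-1 order error, leaving area unchanged. Run drug-free bilayers with both it and original Slipids. Compare each upper-chain hydrogen's order parameter with NMR, flagging sn-1 C2 or C3 pairs differing by over 0.02. Confirm that the sn-1 ester lies deeper than sn-2, beyond block-averaged uncertainty. Expect the original to do better. That offset rests on structural reasoning, and effects on solutes are untested, so calculate your lifetimes with both versions.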